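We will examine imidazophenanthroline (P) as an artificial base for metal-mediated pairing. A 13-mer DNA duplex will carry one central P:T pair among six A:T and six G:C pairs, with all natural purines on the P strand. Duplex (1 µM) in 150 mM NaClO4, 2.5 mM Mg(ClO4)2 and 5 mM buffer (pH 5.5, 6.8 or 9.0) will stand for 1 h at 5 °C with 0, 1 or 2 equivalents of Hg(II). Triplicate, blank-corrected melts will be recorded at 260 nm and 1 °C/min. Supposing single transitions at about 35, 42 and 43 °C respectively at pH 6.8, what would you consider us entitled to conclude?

The first equivalent of Hg(II) raises the melting temperature by about 7 °C, while the second adds only 1 °C, close to typical melting error. This is the behaviour expected of one strong site approaching saturation.

Could mercury instead be acting at the natural bases or backbone? Its favoured stabilising site in natural DNA is a T:T mismatch, but this duplex has none, and the P strand contains no thymine to supply one. Binding at N3 of the other thymines would disrupt A:T pairs or favour the separated pyrimidine strand, lowering duplex stability. Backbone screening by 1 to 2 µM mercury is negligible beside 150 mM sodium and 2.5 mM magnesium. Neither explains a substantial rise that levels off at one equivalent.

You are entitled to conclude that Hg(II) stabilises this duplex by about 7 °C at pH 6.8, and that the data support formation of a P–Hg(II)–T pair containing a single mercury ion.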